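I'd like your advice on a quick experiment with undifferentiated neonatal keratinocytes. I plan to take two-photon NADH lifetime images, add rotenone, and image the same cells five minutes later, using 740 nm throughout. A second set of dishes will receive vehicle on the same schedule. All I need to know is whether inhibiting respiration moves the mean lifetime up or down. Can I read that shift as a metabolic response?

Yes, you can. Keratinocyte lifetimes become hard to interpret when excitation wavelengths differ, or when cell types or long treatments bring different amounts of keratin. You are following the same cells for five minutes at one short wavelength, and keratin abundance barely changes in that time.

Keep acquisition settings constant, fit the decays as you normally would, and subtract each cell's starting mean lifetime from its final value. Compare those changes with the vehicle dishes, and report the direction as the metabolic response to rotenone.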